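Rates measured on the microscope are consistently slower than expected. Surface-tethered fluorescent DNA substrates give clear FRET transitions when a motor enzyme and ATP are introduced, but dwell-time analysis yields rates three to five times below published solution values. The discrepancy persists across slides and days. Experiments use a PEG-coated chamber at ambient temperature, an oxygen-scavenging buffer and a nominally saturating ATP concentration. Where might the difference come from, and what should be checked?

Temperature is my first bet, with the imaging buffer next. Many motors slow two to threefold per 10 °C, so a 21 °C room against a published 30 or 37 °C could explain most of the gap.

The quickest way to locate the difference is a bulk assay with your own enzyme and labelled substrate. Run it under the published conditions, then at the microscope's temperature, then in full imaging buffer. The step where the rate drops identifies the cause, and any remaining gap belongs to the surface or the analysis.

1. The chamber may be too cool. Measure it with a fine thermocouple and heat to match, including the objective if you use immersion optics, since it acts as a heat sink.
2. The buffer may be inhibitory. Glucose oxidase produces acid, so measure the pH after a typical session. Use fresh mix with 50 mM or more buffer, or switch to pyranose oxidase. Match the published salt too.
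3. ATP or enzyme may be limiting. Raise each about fourfold separately. Use fresh, neutralised ATP, keep magnesium at least 1 to 2 mM in excess, and add a regenerating system if ADP accumulates. Include 0.1 mg/ml BSA to reduce enzyme loss in the tubing.
4. The two rates may describe different things. Your dwells may include binding, initiation or several catalytic cycles, so separate the initial wait from later dwells. Missed brief events also merge dwells, which a faster frame rate will reveal. Averaging traces aligned to injection gives a curve directly comparable with bulk data.
5. The enzyme preparation or labelled substrate may be slower. If the first bulk reaction is already slow, compare unlabelled DNA by gel, then move the dye or try another preparation.
6. The surface or light may interfere. Add a 20 to 40 bp spacer, and halve the laser power in a separate test.

If bulk and surface rates agree within about twofold under matched conditions, the assay is behaving normally. Report that comparison and carry on.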